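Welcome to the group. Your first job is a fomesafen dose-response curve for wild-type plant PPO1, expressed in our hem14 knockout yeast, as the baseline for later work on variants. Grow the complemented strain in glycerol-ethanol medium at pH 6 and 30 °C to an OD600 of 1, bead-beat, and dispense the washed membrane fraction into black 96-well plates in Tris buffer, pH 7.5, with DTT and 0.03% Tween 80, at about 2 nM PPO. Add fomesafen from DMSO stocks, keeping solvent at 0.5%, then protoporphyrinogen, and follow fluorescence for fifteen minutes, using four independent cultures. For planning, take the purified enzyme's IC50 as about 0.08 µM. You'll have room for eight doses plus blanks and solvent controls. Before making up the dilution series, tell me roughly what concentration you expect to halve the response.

The purified value should carry over unless the preparation changes how much fomesafen reaches the enzyme or how faithfully fluorescence reports its activity. The yeast wall, efflux pumps and pH 6 medium would matter in a growth assay, but here the drug is added after the cells are broken and the membranes washed. Washing also removes the soluble cofactors needed to metabolise it, and the hem14 knockout leaves no yeast PPO to contribute background activity.

Once in the well, fomesafen could enter membranes or Tween micelles, or stick to plastic. However, its pKa is around 3, so at pH 7.5 it is almost entirely anionic, and I would expect only modest losses and no precipitation at these doses. Binding to PPO cannot deplete it much either, with 2 nM enzyme against about 80 nM inhibitor. The DMSO is low and matched by your controls.

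The substrate comes next. It competes with fomesafen, so its concentration can move the IC50, but nothing you describe suggests a large departure from ordinary assay conditions. It can also oxidise on its own, which DTT limits and the blanks let me subtract.

The protoporphyrin formed has one further place to go. Yeast mitochondrial membranes retain ferrochelatase, which can insert trace iron or zinc and so quench or shift the fluorescence. Washed membranes with no added metal should limit that, and losing a constant fraction would leave the midpoint unchanged. Still, the buffer has no chelator, so this is a risk worth removing cheaply, though not grounds for predicting a shift.

I expect half inhibition at about 0.08 µM, and am fairly confident it will fall within two to threefold of that. I'll make eight threefold dilutions from 3 µM down to about 1.4 nM final, and include 1 mM EDTA in the assay buffer.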